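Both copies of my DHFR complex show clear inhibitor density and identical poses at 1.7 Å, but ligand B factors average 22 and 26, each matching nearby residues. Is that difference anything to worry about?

No, that difference is entirely normal. The two copies have different packing environments, so one is often a little more mobile, and its ligand follows suit. Clear density, identical poses and B factors that match the surrounding residues are just what you'd expect of a well-bound inhibitor at or near full occupancy.

Unless there are substantial difference peaks on either ligand, leave the model as it is and carry on. Report both averages, and use the copy with the clearer density for your figure, ideally with an omit map.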